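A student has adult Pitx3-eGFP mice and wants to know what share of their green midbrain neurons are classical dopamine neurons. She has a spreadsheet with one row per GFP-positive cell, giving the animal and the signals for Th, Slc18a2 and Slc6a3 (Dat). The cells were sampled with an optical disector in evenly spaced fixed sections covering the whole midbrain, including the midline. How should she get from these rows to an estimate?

Most people would first divide the number of Dat-high cells expressing Th and Slc18a2 by the number of green cells. To see whether that works, follow how a neuron becomes a row.

1. Pitx3-eGFP labels classical dopamine neurons and a mostly medial Dat-low group, roughly half of which is non-dopaminergic. Among N labelled neurons in tissue, let t be the Dat-low fraction. The groups then contain Nt and N(1−t) cells.

2. Let a Dat-low cell enter the data with probability a, and a Dat-high cell with probability b. The expected counts are aNt and bN(1−t).

3. The observed Dat-low fraction is therefore s = at/[at + b(1−t)].

4. Dividing by 1−s gives s/(1−s) = (a/b) × t/(1−t). Relative recovery is thus a/b = [s/(1−s)]/[t/(1−t)], and the observed fraction matches the tissue when a equals b.

5. Ask what could make them unequal. Adult dissociation and sorting can, probably because long-projecting dopamine neurons survive poorly, although that cause is unproven. A Dat-low share of around a tenth can then become more than half. The size of this shift is not well established, so anyone sorting must measure both s and t, and use a second identity marker before pooling cells as dopamine neurons.

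6. Apply this to the student's rows. Her cells were fixed and counted in place, so none had to survive isolation. The disector gives large and small cells the same chance of being counted, and her sections include the midline. Hence a = b, and step 3 reduces to s = t, apart from sampling error.

The simple proportion is right. For each mouse, she should divide the Dat-high, Th-positive, Slc18a2-positive count by the total GFP-positive count, then report the mean and a confidence interval across animals. No recovery correction is needed.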